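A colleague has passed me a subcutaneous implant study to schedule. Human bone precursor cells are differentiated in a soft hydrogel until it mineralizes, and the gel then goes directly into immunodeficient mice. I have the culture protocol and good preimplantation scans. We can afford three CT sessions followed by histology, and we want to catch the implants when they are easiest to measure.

My instinct is to wait, since mineral ought to seed more mineral. But I see no BMP-2 or other osteoinductive factor in this protocol. Without one, the deposit can be resorbed under the skin, leaving little or nothing from about week 5. A strong starting scan tells me nothing about how long it will last.

I will spend the three sessions on weeks 1, 2 and 3 and take tissue at the last, without counting on any growth.

That window rests on limited evidence, so I want a few pilot animals scanned at baseline and weekly through week 5. Using a hydroxyapatite phantom and an unchanging threshold, I will multiply mineralized volume by mean mineral density and divide the result by the same implant's starting value. The endpoint belongs before that fraction drops substantially, and stained explants will check that the signal is mineral.

I must also ask whether my colleague needs a lasting target, trabecular bone or marrow. Any of those calls for BMP-2 at implantation.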